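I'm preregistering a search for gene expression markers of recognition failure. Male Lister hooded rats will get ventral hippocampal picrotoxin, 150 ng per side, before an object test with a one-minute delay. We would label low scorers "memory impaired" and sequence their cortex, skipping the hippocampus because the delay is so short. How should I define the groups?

Validate that label first. Without any aversive stress, your dose suppresses sampling and can cause shakes in most rats and sporadic seizures. Low scores could represent seizure activity, inadequate sampling, or faulty recognition or novelty processing. Labs' results conflict, so pilot against saline, recording sampling, locomotion and 30 minutes of signs. If needed, try less drug with matched sampling. Real impairment becomes the leading explanation when scores stay low with those measures normal. Dorsal inactivation impairs one-minute preference, so test dorsal muscimol before discarding the hippocampus. Meanwhile, register the group as "low novelty preference," with confounds reported.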